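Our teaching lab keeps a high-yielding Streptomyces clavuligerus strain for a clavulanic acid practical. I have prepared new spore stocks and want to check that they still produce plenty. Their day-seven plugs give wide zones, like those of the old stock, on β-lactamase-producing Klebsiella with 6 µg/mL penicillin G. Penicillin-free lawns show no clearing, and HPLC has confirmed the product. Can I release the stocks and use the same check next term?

These zones form when clavulanic acid disables enough β-lactamase for penicillin to stop the lawn growing. A weak producer may leave sufficient enzyme to cope with 6 µg/mL, which is why negatives in a discovery screen need testing at 60 µg/mL too. You are following abundant production, however, and your stocks already give wide zones. The usual dose is adequate for that job. Release them, and next term compare plugs of equal age with the reference stock at 6 µg/mL, keeping the penicillin-free plate.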